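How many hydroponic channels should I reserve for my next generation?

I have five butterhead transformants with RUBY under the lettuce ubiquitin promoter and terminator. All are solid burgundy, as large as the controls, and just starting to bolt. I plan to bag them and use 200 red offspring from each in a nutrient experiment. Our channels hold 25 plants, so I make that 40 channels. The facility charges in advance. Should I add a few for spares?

Don't pay yet, because you are unlikely to have the seed. Ordinary lettuce gives a thousand or more seeds, but solid red plants with that cassette should be budgeted at 0–50 each when selfed. With one insertion, three quarters of the offspring are pigmented, so an optimistic total is 5 × 50 × 0.75, or about 190 plants. That is eight channels, and several parents may give nothing.

The trouble appears to be male sterility, and neither good growth nor yellow pollen rules it out. Find wild-type plants that are also bolting, and sow staggered batches as a reserve. From the day your transformants first bloom, wipe wild-type pollen over their stigmas, tag those heads, and harvest about two weeks later. Let some heads self as a check, since the evidence for this is still limited.

Crossing should give tens of seeds per line, half of them carriers if there is one insertion. Reserve channels only after counting filled seed.

If you really need 200 per line and color is just a marker, rebuild with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. Those paler plants usually self successfully.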